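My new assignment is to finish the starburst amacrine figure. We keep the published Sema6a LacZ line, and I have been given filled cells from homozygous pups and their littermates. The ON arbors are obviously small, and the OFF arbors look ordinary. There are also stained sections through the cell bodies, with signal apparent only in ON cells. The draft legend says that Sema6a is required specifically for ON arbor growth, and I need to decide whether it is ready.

The legend assumes that these mice have no Sema6a function. But this allele is a trap, and splicing past the cassette could leave enough for OFF cells. Neither its popularity nor the ON defect rules that out.

The experiment that matters is a germline deletion. I'll mate males carrying a floxed early coding exon to Sox2-Cre females, identify deleted offspring, and backcross for five generations, selecting against Cre. Heterozygote intercrosses should give one quarter nulls, so I'll budget 40 pups. After confirming protein loss by western blot with a validated antibody, I'll fill both cell types in nulls, heterozygotes, wild types and trap homozygotes, all matched for age and background. Smaller OFF arbors in the nulls would overturn the legend, at least at that age.

Residual function in this trap is an inference, so I'll also assay correctly spliced RNA and full-length protein.

Those sections could have missed protein where the dendrites emerge. I'll image whole OFF cells carrying a tagged allele at several ages. Meanwhile, the legend can say only that this allele produced no detectable OFF defect.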